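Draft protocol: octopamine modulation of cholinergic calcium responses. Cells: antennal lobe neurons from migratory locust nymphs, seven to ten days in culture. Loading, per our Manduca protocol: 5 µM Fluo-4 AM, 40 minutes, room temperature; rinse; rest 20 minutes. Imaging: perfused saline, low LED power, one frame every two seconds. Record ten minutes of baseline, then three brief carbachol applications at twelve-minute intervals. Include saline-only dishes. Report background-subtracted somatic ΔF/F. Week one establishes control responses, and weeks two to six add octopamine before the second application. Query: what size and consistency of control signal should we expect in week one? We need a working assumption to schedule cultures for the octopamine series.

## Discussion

For carbachol to give you a signal, the neurons must respond, calcium must rise in the soma, and enough cleaved Fluo-4 must still be in the cytosol to report it. I have little worry about the first two, since antennal lobe neurons receive cholinergic input and cultured insect somata commonly carry functional acetylcholine receptors. Brief pulses twelve minutes apart should limit desensitization, and your gentle illumination should keep bleaching small.

The dye is less secure, because the loading recipe comes from a moth. Ester cleavage and export by organic anion transporters vary between cell types and species, and nothing here establishes either for locust neurons. Adding up the rest, baseline and intervals, your first pulse comes 30 minutes after rinsing and your third at 54 minutes. Cells that export Fluo-4 briskly could look well loaded at first, yet have little left when it matters.

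Would the saline dishes tell you? They might show fading, but resting Fluo-4 is dim, so a cell that lost most of its dye during the rest could give a reassuringly flat trace. Nor would ΔF/F fully compensate, because cellular autofluorescence survives background subtraction and takes up more of the denominator as dye leaves. You could mistake the result for unresponsive cultures, rundown or, later, suppression by octopamine.

I can't defend a numerical amplitude, and poor retention is my suspicion rather than a certainty. For scheduling, though, assume that week one may give weak, patchy signals that shrink by the third pulse. Spend its first days challenging separate dishes with ionomycin at 30 and 54 minutes after rinsing, comparing Fluo-4 with a generally better retained dye such as Cal-520 AM. Commit cultures to the octopamine series once one dye reports strongly at both times and gives three comparable carbachol responses.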